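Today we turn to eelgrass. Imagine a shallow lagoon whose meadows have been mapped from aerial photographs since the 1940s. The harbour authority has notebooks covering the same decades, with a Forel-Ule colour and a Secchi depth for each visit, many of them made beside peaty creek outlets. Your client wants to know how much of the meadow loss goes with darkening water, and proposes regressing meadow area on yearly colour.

That regression assumes every observer could write down brown. But the colour scale comes in two parts. Forel covers classes 1 to 11, Ule covers 12 to 21, and a notebook may never mention that only Forel was aboard. When Ule arrives, your predictor jumps. Anything that declined over those decades, eelgrass included, will tend to correlate with it.

So begin with the murky visits, taking a Secchi depth of two metres or less as a first guess. For each year, multiply their number by the fraction of comparable visits scoring at least 12 in full-scale years. That is how many high readings you should see. Do you expect dozens and find almost none? Treat the year as probably capped, particularly if elevens or blanks pile up. Match station and season, because green blooms can be murky too.

Remove capped periods entirely, and fit your eelgrass model from the point where high classes appear consistently. If that leaves too few years, use Secchi depth as the predictor. The size of this bias hasn't been measured, so show your client the fit with and without those periods.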